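A second stain on an instrument-flagged blood culture is meant to catch organisms that the Gram stain missed. Yet yeasts can escape both, possibly because the cells are sparse or clumped and never reach the sampled drop. They are then discovered only when the culture is grown on.

A backup test offers little protection against a fault that also defeats the first.

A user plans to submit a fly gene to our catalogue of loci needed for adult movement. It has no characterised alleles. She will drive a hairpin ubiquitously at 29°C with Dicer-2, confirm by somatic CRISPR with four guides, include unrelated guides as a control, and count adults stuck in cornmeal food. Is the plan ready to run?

Both of her tests pass through one undiscriminating step, and wherever that happens, a second answer adds less certainty than it seems to. The stains each depend on a drop, and her methods each depend on a fly looking unwell. Her error would run the other way, towards a false positive, because unrelated insults can probably produce the same stranded adults. Warmth and Dicer-2 increase the risk, and healthy controls say nothing about her own guides. The catalogue could gain a dispensable gene.

We would add a stage before submission, because RNAi and somatic CRISPR can agree on immobility that germline nulls lack. Make two independent frameshifting deletions, sequence them, and score flies carrying both at the same temperature. Invert the vials before eclosion so that immobile adults can be counted. If the nulls walk normally, run each reagent in null and wild-type backgrounds. Compensation predicts that nulls are spared, whereas immobility without a functional target marks an artifact.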